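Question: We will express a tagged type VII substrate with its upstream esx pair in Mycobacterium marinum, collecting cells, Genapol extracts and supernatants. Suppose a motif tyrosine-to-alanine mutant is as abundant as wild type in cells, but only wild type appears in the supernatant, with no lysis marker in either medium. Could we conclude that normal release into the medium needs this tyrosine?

Best answer: Poor expression would be most people's objection, but equal cellular amounts dispose of it.

A slight change is being used to shut a process down, and such blocks can be incomplete. Fully repressed T7 promoters, for example, still make some product. This misleads when the surviving activity feeds the measurement that you treat as zero. Your mutant could well retain a full Genapol band, which is why deleting the esx pair is the better first control for surface extraction.

Your claim, however, concerns the medium, where you measure the loss directly. No amount of extractable protein would reverse that finding. Go ahead with the point mutant, load equal culture equivalents, and conclude from that outcome that normal release requires the tyrosine.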